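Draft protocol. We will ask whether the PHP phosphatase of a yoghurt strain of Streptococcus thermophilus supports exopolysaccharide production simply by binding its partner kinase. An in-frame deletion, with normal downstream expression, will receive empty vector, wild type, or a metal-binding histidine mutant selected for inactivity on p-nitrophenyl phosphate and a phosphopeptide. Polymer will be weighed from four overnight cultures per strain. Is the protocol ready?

Comments. Disruption of neighbouring genes is the familiar objection, and normal downstream expression answers it.

The weaker point is that a reaction is presumed halted without being measured where it matters. Interventions often leave a remainder whose effects accumulate. In some trypanosome lines, for example, proteins keep acquiring radioactive label after the dilution intended to end labelling, possibly from an internal pool, which distorts transport times.

Here the mutation might leave the kinase being dephosphorylated all night, and the resulting polymer would be attributed to binding. One related enzyme with such a mutation is inactive on both of these test substrates, yet resembles wild type on its kinase at endpoint. Whether yours does is unknown, and rescue can support a binding role only once that is excluded.

1. Also substitute alanine for the catalytic arginine in motif III.
2. Optimise dephosphorylation of the purified, phosphorylated kinase with wild type, starting from 5 µg of each protein in 50 µl, pH 8, 1 mM manganese chloride and two hours at 37°C.
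3. Run both mutants beside wild-type, EDTA and no-enzyme controls, blotting for phosphotyrosine and total kinase.
4. Complement with a mutant whose phosphotyrosine-to-kinase ratio stays near the no-enzyme value, and check abundance, folding and kinase phosphorylation in cells.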